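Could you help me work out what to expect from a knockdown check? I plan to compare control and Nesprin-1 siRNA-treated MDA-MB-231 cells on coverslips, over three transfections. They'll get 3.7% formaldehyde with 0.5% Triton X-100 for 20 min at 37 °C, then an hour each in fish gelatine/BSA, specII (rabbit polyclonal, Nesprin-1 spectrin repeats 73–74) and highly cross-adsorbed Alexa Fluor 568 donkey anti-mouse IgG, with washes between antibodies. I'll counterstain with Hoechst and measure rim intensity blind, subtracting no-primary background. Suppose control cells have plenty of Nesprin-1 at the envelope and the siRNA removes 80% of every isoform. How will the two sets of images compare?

Let's follow what has to happen for the rim to light up. We start with formaldehyde and Triton together at 37 °C, so membranes are being extracted while proteins are being cross-linked. Could we lose Nesprin-1 or mask its epitope? We might lose some, but it is anchored through SUN proteins to the lamina, and a polyclonal antibody usually recognises several epitopes. We would need nearly complete loss to erase an abundant rim signal, which is unlikely. Fish gelatine and BSA should simply reduce sticking, the washes should leave specifically bound antibody in place, and Hoechst should contribute little to the red channel.

So we probably have rabbit IgG on the envelope, plenty in the controls and much less after knockdown. Now we add the fluorescent reagent, which is donkey anti-mouse IgG. It needs a mouse primary, and we have supplied a rabbit one. Could cross-reactivity rescue us? It would have to be substantial, and highly cross-adsorbed anti-mouse preparations are typically depleted of exactly the antibodies that recognise rabbit IgG. The secondary will therefore wash away, leaving the primary invisible. Our no-primary control won't identify the mistake, because it will look just like the stained coverslips.

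We should expect both sets to show Hoechst-stained nuclei with only faint background in the 568 channel and no specific rim. After subtraction, both will sit around zero in all three transfections, despite the real 80% knockdown. We need to swap to Alexa Fluor 568 anti-rabbit IgG and confirm a rim on a control coverslip first. With that change, the knockdown rim should fall to roughly a fifth of the control, or somewhat more than that if the primary contributes nonspecific staining that the no-primary subtraction cannot remove.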